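A short ovalbumin peptide, coupled to an antibody, can make it stain mouse dendritic cells that lack the antibody's receptor. The peptide binds the cells by itself, through an unidentified partner. Before today's reading I would have called it a passenger.

I also read about sensors built from the multi-subunit enzyme CaMKII. Fluorescent proteins on both ends leave the alpha form assembled, but the beta version yields many smaller species, probably because the tags interfere. So an addition can create an interaction or break one, and knowing the carrier doesn't tell me how the combination will behave.

Now for my own job.

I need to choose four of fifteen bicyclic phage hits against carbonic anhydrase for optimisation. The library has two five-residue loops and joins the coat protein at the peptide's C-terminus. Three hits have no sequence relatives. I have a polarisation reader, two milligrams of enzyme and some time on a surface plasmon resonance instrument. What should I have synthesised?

Polarisation needs a dye, so I too would be inferring a carrier's behaviour from a conjugate. My peptide corresponds to the antibody or enzyme, and fluorescein to the cargo or tag. A broken contact, as suspected for CaMKII, would hurt most, because I would discard a strong hit and never revisit it.

I can't trust the C-terminus just because it bore a phage. Fluorescein there can turn a nanomolar bicycle into a micromolar one while an N-terminal dye leaves it intact, perhaps through a clash or a changed conformation.

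I'll order each hit unlabelled and labelled at each end separately, with short spacers, and titrate enzyme into 1 nM conjugate. The ranking will come from unlabelled peptides by surface plasmon resonance. No hit, least of all those three loners, goes out on one labelled curve.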